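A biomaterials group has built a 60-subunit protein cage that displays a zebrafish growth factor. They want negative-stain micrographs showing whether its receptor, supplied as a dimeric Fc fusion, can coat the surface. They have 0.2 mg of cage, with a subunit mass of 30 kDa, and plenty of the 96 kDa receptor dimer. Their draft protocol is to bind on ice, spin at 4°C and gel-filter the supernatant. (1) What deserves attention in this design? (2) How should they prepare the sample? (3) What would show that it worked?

Answer 1. A particle with dozens of binding sites is meeting a two-armed receptor in the cold. Such a mixture may precipitate, leaving only free receptor in the supernatant. It is easy to blame permanent crosslinking, but human BAFF 60-mer with atacicept precipitates on ice and redissolves at room temperature as intact, coated particles. Whether this cage does likewise is unknown, so the group should first chill a little mixture, rewarm it and watch for clearing.

Answer 2. If it clears, they should recover the complex from the cold pellet. With both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl, they mix 2.5 receptor dimers per cage subunit. Receptor mass is cage mass × 2.5 × (dimer molecular weight / subunit molecular weight), here 0.2 × 2.5 × 96/30 = 1.6 mg. About 3 mg/ml cage is a sensible starting point.

After an hour on ice, they spin briefly at 4°C and keep the pellet. They check the supernatant for cage protein before discarding it, since dilute mixtures may precipitate incompletely. They dissolve the pellet in the same buffer at room temperature, and do any clarifying spin at that temperature too. Next they run a 24 ml Superdex 200 Increase column at 0.6 ml/min, with column, buffer and collector all at room temperature. The early peak, ahead of free receptor, is kept off ice, diluted to about 20 µg/ml and stained with 2% uranyl formate.

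Only if warming fails should they try dilution, more receptor or a monovalent binder.

Answer 3. SDS-PAGE should show both proteins in the peak, and micrographs should show separate particles with an outer layer that the cage alone lacks. Elution near the void is insufficient evidence, because aggregates emerge there too.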